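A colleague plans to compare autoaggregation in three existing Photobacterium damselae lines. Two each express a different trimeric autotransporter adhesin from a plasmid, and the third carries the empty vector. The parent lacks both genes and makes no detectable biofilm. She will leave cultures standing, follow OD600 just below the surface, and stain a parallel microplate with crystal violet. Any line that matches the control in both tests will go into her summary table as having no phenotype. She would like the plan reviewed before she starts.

The plan needs a third measurement before anything is entered as having no phenotype. In a P. damselae strain of just this description, either of two such adhesins makes centrifuged pellets disperse more slowly, while settling and crystal violet staining show no detectable change. Her two tests would miss that effect. If they are negative, she should continue as follows.

Grow all three lines to late exponential phase and dilute them in growth medium to an OD600 of 0.5. Put 5 mL of each into a 15 mL tube and centrifuge at 3,220 g for 5 minutes at 4 °C. Leave the supernatant in place and keep the pellet intact, since its breakup is what she is measuring. Roll the tubes at 33 rpm at room temperature, and read supernatant OD600 in triplicate at 0, 30, 45, 60, 90 and 120 minutes. A pellet that disperses more slowly gives a slower rise.

The empty-vector pellet needs to come apart gradually. If it collapses immediately or never loosens, the first thing to try is a change in the spin and sampling times.

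After the last reading, she should resuspend every tube completely and compare total OD600. Matching totals let her attribute a slower rise to dispersal. If they differ, she must sort out unequal growth, lysis or remaining clumps first.

A reasonable analysis is to take the area under each curve from at least three independent experiments and compare the lines by one-way ANOVA with Tukey's test.

The result should not be called autoaggregation. Tighter binding between cells might explain it, but so might attachment to the tube or altered packing. If a line disperses gradually like the control, she should confirm that its protein reaches the surface and then enter "no effect detected under these conditions." If it consistently lags, she should enter "increased resistance to dispersal."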